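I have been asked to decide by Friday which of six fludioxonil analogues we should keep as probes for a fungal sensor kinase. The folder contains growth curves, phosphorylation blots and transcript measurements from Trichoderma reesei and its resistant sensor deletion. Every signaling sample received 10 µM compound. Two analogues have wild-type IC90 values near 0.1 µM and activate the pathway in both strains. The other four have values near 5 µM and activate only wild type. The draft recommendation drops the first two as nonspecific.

Before ranking anything, I need each dose divided by its compound's IC90. The two potent analogues were tested at about 100 times theirs, and the others at only twice theirs. Fludioxonil itself can partly bypass its sensor at a large excess, even in a resistant mutant. The draft may therefore discard our best probes simply because they are potent.

I will request vehicle and 1, 10 and 100 times each IC90 in both strains, as solubility permits. The urgent samples are the potent pair at 0.1, 1 and 10 µM. Medium, culture age and timing must match. I want both readouts compared with each strain's vehicle and with untreated wild type, plus an osmotic shock control.

A compound stays if the mutant is flat at the lowest doses that clearly activate wild type. I will then rank the survivors by how wide that window is. I cannot assume that analogues share one bypass threshold, so the windows need measuring. If those data are not ready by Friday, I will recommend keeping both potent compounds until they are.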